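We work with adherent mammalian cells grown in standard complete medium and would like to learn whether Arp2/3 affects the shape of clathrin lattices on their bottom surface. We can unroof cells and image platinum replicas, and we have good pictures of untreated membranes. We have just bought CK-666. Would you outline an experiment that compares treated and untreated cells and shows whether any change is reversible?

Your most important choice is how much serum accompanies the drug. At 2–10%, branched actin stays plentiful and Arp2/3 can appear unimportant. At 0.1%, expect only occasional small networks.

Begin by moving attached cells into DMEM with 0.1% fetal bovine serum (FBS) for about 18 hours. Follow with 4 hours in L-15 containing 0.1% FBS and 200 µM CK-666, at 37°C in air. Prepare two other groups, one handled identically with 0.2% DMSO and one left in 10% FBS. Judge the drug against the starved DMSO group, because serum withdrawal causes a smaller increase in flat lattices of its own.

Harvest quickly into ice-cold unroofing buffer (100 mM PIPES-KOH at pH 6.9, 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin). Give a one-second sonication pulse, fix straight away in 2% glutaraldehyde and make your replicas.

Read the actin first. In all three groups, record what proportion of lattices have a branched network touching them. You want networks preserved in the controls and absent from most treated lattices. Leftover unbranched filaments are normal, and altered cell margins are no substitute for this count. It matters because the serum comparison is qualitative and these times are simply working conditions. With many branches left, you cannot interpret a negative result.

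Now sort lattices into flat, domed and spherical classes and measure their areas. Inhibition should yield fewer curved lattices and more, bigger flat ones. Verify the size change by fluorescence in intact cells.

For reversibility, switch to warm L-15 with 10% FBS and unroof a coverslip every 30 seconds. Branches reappear within about half a minute, and shapes can be nearly normal in two minutes. Switch vehicle cells too, since you are also restoring serum.

If detachment is a problem, try 100 µM for 4 hours in 0.1% FBS with no overnight starvation. Cells that require more serum can keep it, provided you report partial inhibition.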